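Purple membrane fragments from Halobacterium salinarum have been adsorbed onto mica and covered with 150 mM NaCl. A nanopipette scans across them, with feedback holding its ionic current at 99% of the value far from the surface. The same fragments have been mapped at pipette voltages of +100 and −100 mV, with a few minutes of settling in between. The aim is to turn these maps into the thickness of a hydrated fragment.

The customary treatment averages the two step heights, which fails because charge effects are not simply equal and opposite at the two voltages.

The instrument records pipette position, which is surface elevation plus a standoff d. Surface charge σ alters ion concentrations near the opening, and thus the distance at which the setpoint is reached. A fragment (f) of thickness t on a substrate (s) therefore appears as

h(V) = t + d(σ_f, V) − d(σ_s, V).

Standoff peaks near zero charge and declines unevenly on both sides. Reversing voltage approximately mirrors the curve. Let m(σ) be the mean standoff across polarities. Then

mean height = t + m(σ_f) − m(σ_s).

Averaging a peaked curve with its mirror image leaves a peak, so m still depends on charge. The more strongly charged surface looks too low, potentially by nanometres.

Subtraction instead eliminates t and isolates the curve's asymmetry, which is almost linear in charge. At these settings, for inner radii of 10–50 nm,

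σ_f − σ_s ≈ 5.8 Δh,

where Δh = h(−100) − h(+100) is in nm and σ is in mC/m².

To recover t, follow these steps.

1. Level, align and subtract the maps, taking Δh from the separation of the histogram peaks.
2. Calculate d(σ, V) from axisymmetric Poisson–Nernst–Planck approach curves over ±50 mC/m². Use your pipette's geometry and a near-surface mesh finer than the Debye length.
3. Take repeated, closely timed approach curves on bare mica at both voltages, and find the σ_s reproducing their standoff difference.
4. Add 5.8 Δh to obtain σ_f.
5. Evaluate t = h(V) − d(σ_f, V) + d(σ_s, V), reporting both raw heights too.

Support for this model comes only from a few lipids on mica, and corrected polarities agree largely by construction. Check the estimate by atomic force microscopy at about 100 pN, or against a stacked step whose exposed faces have identical charge, making the standoffs cancel.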